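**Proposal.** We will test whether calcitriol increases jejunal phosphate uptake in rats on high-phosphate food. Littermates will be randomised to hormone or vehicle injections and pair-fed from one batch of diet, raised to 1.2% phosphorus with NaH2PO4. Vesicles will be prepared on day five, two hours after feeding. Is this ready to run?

**Review.** Calcitriol might reduce appetite, but pair-feeding covers that. The supplement also caught my eye, because an additive's incidental properties can be mistaken for its intended action. Dihydrogen salts acidify food, sodium controls don't correct this, and acidity may explain a paradoxical rise in intestinal uptake on high phosphate. Findings differ between labs, so anyone comparing phosphate levels should check using pH-matched blends of monobasic and dibasic salts.

That error requires the groups to receive different amounts of the additive. Yours eat equal amounts of the same batch, so dietary acid cannot be what separates them.

Run it as written. Keep the pair-feeding and the two-hour sampling interval, compare hormone directly with vehicle, name the salt in your methods, and report calcitriol's effect in rats eating this diet.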